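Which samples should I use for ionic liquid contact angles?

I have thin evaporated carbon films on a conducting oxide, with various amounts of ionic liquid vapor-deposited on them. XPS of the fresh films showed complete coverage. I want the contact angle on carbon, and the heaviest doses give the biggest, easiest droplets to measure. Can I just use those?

Those are the likeliest to have lost their carbon. Ionic liquid can detach the film, so earlier XPS cannot tell you what the droplets touch now. For 20 nm on indium tin oxide, be wary from about 100–200 monolayers, depending on the liquid. Evidence beyond that system is thin, so find your own cutoff.

Zoom in between droplets and inside pinholes with SEM. Exposed oxide grains or retracted carbon indicate damage, and AFM steps matching the film thickness corroborate it. Measure only at doses below where this starts, staying clear of film edges.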